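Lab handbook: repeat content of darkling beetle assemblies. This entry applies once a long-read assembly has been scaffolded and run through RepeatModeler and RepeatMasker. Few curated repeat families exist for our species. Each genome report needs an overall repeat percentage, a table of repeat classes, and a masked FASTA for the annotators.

1. Hardmask interspersed repeats in a copy, to avoid recounting them.
2. Run Tandem Repeats Finder on it (`2 7 7 80 10 50 500 -d -h -l 10`), because both earlier programs can miss most tandem sequence. Gains vary, so measure yours.
3. Merge these hits with all RepeatMasker intervals as zero-based BED, since they overlap. Report merged length divided by assembly length.
4. Softmask the original with that union, so annotators receive both kinds.
5. Give class ranges using a second pipeline, such as HiTE, because classes can disagree despite matching interspersed totals.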